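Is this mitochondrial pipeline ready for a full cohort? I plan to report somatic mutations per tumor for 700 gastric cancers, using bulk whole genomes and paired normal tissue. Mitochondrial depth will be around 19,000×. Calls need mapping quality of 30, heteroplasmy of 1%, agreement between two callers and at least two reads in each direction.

Ask what happens to a discrepancy that has a mundane explanation. If your procedure can only record it as a new event, then enough observations will build an impressive total from very little biology. Neuroscientists face this when matching synaptic spots between daily images of developing brain: a spot that just moved is logged as a disappearance plus a birth, inflating turnover.

Your mundane discrepancy is a base that is consistently miscalled in a small share of reads. About 190 supporting reads looks convincing, but depth only shrinks sampling noise. You could end up describing abundant low-level mutation that largely belongs to the workflow.

Specifically, artifacts at 1–5% can get through two callers, a paired normal and strand requirements. Look for surplus T>G, which a check for oxidative C>A would miss. The evidence is limited and workflows differ, so test yours. Use calls above 5% in tumor and below 1% in normal as a benchmark, and compare spectrum and strand bias at 1–2%, 2–3% and 3–5%. Publish the burden above 5% unless all the bins you add look like that benchmark.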